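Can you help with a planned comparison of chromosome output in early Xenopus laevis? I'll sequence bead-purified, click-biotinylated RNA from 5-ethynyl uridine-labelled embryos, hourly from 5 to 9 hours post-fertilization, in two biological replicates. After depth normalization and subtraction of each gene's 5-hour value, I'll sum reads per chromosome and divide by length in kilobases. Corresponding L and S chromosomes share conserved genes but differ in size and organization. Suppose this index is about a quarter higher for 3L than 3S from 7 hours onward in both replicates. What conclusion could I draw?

The index measures labelled RNA accumulated per kilobase of chromosome. Because 3L and 3S are measured in the same library, sequencing depth and overall labelling and capture efficiency largely cancel in their ratio.

Gene density does not automatically cancel. To explain the whole difference with equal output per gene, 3L would need about 25% more genes per kilobase. Since it is roughly a fifth longer, that means roughly 50% more genes in total. The S subgenome has lost more genes, but it has also lost DNA, so the two differences partly offset each other. Density could contribute, but is unlikely to supply the whole gap. It would in any case be an explanation for higher output per kilobase, and would leave that measurement valid.

The 5-hour subtraction also need not cancel exactly. That library contains little zygotic RNA, so depth normalization magnifies its maternal background and can cause oversubtraction. Creating the gap would require a substantial chromosome imbalance in that background. This is a less likely explanation for a ratio that holds while zygotic transcription rises steeply, and it is easily checked against the unsubtracted sums.

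The supported conclusion is that 3L yields about a quarter more newly transcribed RNA per unit length than 3S from 7 to 9 hours, consistent with a modest L bias during genome activation. This is an aggregate result, which may include gene content and a few strongly expressed loci. A further claim that individual L genes are more active would require comparing retained L and S homeologue pairs in the same data.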